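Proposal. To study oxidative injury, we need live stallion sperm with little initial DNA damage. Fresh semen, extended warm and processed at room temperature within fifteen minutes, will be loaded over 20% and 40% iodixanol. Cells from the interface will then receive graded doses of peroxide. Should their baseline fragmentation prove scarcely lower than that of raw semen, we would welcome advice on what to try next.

Review. Most readers would blame cold shock or delay, but your prompt, warm handling makes both unlikely. I would look at how the cells qualify for collection: they need only fall between two widely spaced limits of one property. Anything else within those limits comes along, and is taken for the wanted material. Biochemists meet this when the protein LC3B, joined to lipid, runs at the same gel position as a soluble intermediate, so that one band overstates the product.

Your interface gathers everything between 1.110 and 1.215 g/ml. Dead and DNA-fragmented stallion sperm happen to be denser than intact ones, but they too float on 40%. You would be dosing a partly dead population, and its existing damage could obscure the response to low peroxide doses.

The next thing to try is a boundary at 30% (1.163 g/ml), which divides the two populations, with 40% serving only as a cushion. Dilute gel-free semen 1:1 with warm extender, then 1:1 with 60% iodixanol. Sandwich 2 ml of this between 2 ml of 40% below and 2 ml of 20% above, and spin at 1,000 × g for 20 minutes. On a trial ejaculate, confirm that fragmentation concentrates in the lowest band. Discard the surface band, and take the cells for your peroxide series from the 20%/30% interface.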